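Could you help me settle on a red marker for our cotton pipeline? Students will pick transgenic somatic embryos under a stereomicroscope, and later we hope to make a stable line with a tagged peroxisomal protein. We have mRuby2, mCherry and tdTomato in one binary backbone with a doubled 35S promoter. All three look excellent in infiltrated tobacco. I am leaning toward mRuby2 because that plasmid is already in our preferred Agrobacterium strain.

Most people would take the tobacco result as sufficient and use the handiest plasmid. That result only shows that the constructs work. In cotton, mRuby2 is weak in callus and barely visible in embryos, so your students could discard real transformants. Other reds stay visible with the same promoter, which makes the choice of protein your main decision.

1. Use tdTomato for picking. It is the brightest of these in callus and embryos, and it turns tissue pink in white light.
2. Use mCherry for the fusion. It is dimmer but stable, and about half the size.
3. Before scaling up, regenerate several independent lines of any candidate beside tdTomato, keeping backbone and promoter identical. The ranking is qualitative and rests on one cultivar.
4. Photograph callus, embryos of matching stage and plantlet organs at one exposure, subtracting empty-vector signal. Distrust a candidate that consistently loses ground to tdTomato. If both dim, examine the promoter or tissue.
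5. Check dim material by PCR and western blot, and confirm that fluorescence follows the transgene in the progeny.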